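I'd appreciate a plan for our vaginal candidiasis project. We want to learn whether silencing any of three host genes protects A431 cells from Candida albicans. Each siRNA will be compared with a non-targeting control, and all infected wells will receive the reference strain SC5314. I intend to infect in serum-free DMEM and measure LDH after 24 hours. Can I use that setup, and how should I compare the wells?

Yes, that setup suits your question. The choice of DMEM needs a second look when the fungi are clinical vaginal isolates. Those can make few hyphae in shaken, serum-free DMEM, and anecdotally they can appear harmless in damage assays where the reference works. With such isolates I would start in RPMI and compare the two media. Your only fungus is the reference itself, which filaments in DMEM, so there is no weaker strain for the control to misrepresent.

1. Seed 5 × 10⁴ cells per well in a 96-well plate, timing transfection so that silencing lasts through the infection. Confirm knockdown in parallel wells.
2. Let the monolayers become confluent and leave them without serum overnight. Count a spare well for each siRNA, since silencing can alter cell number.
3. Add washed yeasts in serum-free, phenol red-free DMEM, starting at one per 100 epithelial cells. Serum would raise the LDH background and could clump the hyphae.
4. Give every siRNA its own uninfected and full-lysis wells. These reveal whether the knockdown itself causes leakage or changes the total LDH available.
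5. Incubate under CO₂ for 24 hours, look over the monolayers, and assay the supernatants. Check that infected non-targeting wells lie well above background and within the kit's linear range, adjusting the dose or sample dilution if necessary.
6. For each siRNA, subtract its uninfected reading from both its infected and its lysed readings. Divide the first difference by the second to obtain fractional damage.
7. Repeat with independent transfections, comparing each knockdown with the non-targeting control on the same plate.

Go ahead in DMEM, and follow up any gene whose silencing consistently lowers fractional damage with a second, independent siRNA.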